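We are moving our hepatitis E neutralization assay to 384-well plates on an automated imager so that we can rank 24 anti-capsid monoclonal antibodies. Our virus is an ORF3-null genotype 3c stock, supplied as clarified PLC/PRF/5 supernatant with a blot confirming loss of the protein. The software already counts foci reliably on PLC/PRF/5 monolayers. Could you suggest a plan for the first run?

Strip the virus before it reaches the plates. PLC/PRF/5 cells release quasi-enveloped particles even without ORF3, so your imager could count perfectly while good antibodies appear inactive. The blot says nothing about that membrane.

Mix nine volumes of supernatant with one of 10% (w/v) sodium deoxycholate and hold for 2 hours at 37°C, keeping a mock-treated portion. Spin through a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes and save the retentate. If identically processed medium harms your monolayers, add buffer exchanges.

Retitrate in your new format. Pilot about 100 focus-forming units per well, checking that foci stay separate, with fourfold antibody dilutions and a 1-hour preincubation at 37°C.

Devote the first plate to known positive and negative sera against both preparations. Dose-dependent neutralization only after treatment indicates shielding. Evidence across strains is thin, so also confirm that treatment shifts your stock to a higher density in iodixanol. Then rank the antibodies by the concentration that halves the focus count, remembering that this does not rank protection against enveloped virus.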